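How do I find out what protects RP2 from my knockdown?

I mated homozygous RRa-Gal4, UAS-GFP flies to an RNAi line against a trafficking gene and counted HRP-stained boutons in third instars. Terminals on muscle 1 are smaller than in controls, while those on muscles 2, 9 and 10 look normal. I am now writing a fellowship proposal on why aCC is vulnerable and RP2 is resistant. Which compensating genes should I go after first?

Most people would start by knocking down paralogs, but you have not yet shown that RP2 resists anything. Your larvae inherited a single driver-GFP chromosome, and at third instar that should be treated as aCC-only. Detectable RP2 labeling, on muscles 2, 9 and 10, generally requires two. Unequal targeting could explain your whole result.

Make the first aim a repeat in driver homozygotes. If the hairpin is on II, make a stock homozygous for both hairpin and driver, then mate it to the driver line. If it is on III, recombine it onto the driver chromosome first. Compare with two-copy larvae lacking the hairpin, measure depletion in each neuron, and count only boutons traceable to that cell, since HRP includes other inputs.

Reports on this dosage dependence are mixed, so compare GFP on those muscles in your own one-copy and two-copy animals. GFP alone cannot settle whether weak knockdown occurred.

If RP2 terminals now shrink, the apparent protection probably came from the cross. If they stay normal despite depletion comparable to aCC's, a search for compensating genes is justified.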